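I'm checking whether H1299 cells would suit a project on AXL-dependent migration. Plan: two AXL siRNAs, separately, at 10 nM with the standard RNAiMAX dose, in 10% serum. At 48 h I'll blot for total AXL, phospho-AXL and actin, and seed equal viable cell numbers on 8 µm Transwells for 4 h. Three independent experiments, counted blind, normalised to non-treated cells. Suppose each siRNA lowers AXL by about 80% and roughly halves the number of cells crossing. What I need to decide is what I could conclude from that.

My first thought is that both siRNA groups receive lipid and duplex RNA, while the non-treated cells receive neither. Could transfection itself lower AXL or slow the cells? To explain this result, it would have to remove most of the AXL relative to actin and halve migration among viable cells two days later. At 10 nM, with a standard RNAiMAX dose in serum, that is unlikely in a robust, readily transfected line like H1299. I could imagine a nonspecific shift of roughly 10–20%, which would alter the effect size but leave most of it standing. Stress severe enough to do more would probably show up as rounding, detachment or poor recovery.

I also wonder about sequence-specific off-target effects, since migration depends on many genes. With one siRNA, that would be a serious doubt. Two with different seed sequences would each have to hit other migration genes and produce similar slowing, which is much less likely than their acting through their shared target.

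Could there simply be fewer cells available to cross? Equal viable numbers are seeded, and four hours is far too short for growth differences to produce a twofold gap. Death during the assay would have to be extensive, which I wouldn't expect from cells that look healthy at harvest.

I would conclude that AXL very likely contributes to H1299 Transwell migration and that the line suits your project. I'd describe the result as roughly half the migration of non-treated cells, and include a non-targeting siRNA as the project proceeds to establish how much is specific. The remaining migration could reflect residual AXL or other pathways. Phospho-AXL falling alongside total AXL would show less active receptor, but wouldn't establish that migration requires its kinase activity. Rescue with siRNA-resistant wild-type and kinase-dead AXL could settle that later.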